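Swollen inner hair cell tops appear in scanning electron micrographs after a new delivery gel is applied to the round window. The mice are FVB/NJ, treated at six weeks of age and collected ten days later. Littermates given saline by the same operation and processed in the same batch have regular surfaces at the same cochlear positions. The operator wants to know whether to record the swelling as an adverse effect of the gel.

Scanning images arise from electrons leaving the specimen's surface, so bulges with different causes can look alike. This matters in FVB/NJ mice from about four months, when healthy cuticular plates can widen and form knobs. These animals are under two months old, and their saline littermates look regular, so age is no explanation. Record the swelling as an adverse finding. Using coded images at one viewing angle, divide swollen cells by cells assessed in each mouse, tally damaged bundles separately, and compare gel with saline as usual.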